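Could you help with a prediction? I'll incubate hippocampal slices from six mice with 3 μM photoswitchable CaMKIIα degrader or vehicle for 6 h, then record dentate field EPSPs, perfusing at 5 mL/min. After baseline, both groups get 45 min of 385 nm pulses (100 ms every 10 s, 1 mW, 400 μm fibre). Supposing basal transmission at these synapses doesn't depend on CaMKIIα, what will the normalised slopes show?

If basal transmission doesn't need CaMKIIα, removing it shouldn't change the slope, so I'm looking for anything else that could. The light comes first. A 1% duty cycle makes the average power just 10 µW, far too little to warm a slice appreciably at 5 mL/min. Near-UV photochemistry is more plausible, with roughly 0.8 W/cm² at the fibre tip, but the total exposure is only 27 seconds, delivered in brief, widely spaced pulses. I'd expect little injury, and the vehicle slices would share any direct light effect.

Next I consider what the illuminated compound might do besides degrading its target, since vehicle can't control for that. It could sensitise photodamage or remove another protein. The usual azobenzene switches dispose of absorbed energy very quickly through isomerisation and are poor sensitisers. An off-target protein would have to be both depleted substantially during the recording and limiting for basal transmission. That is possible, but nothing given points to it. Any steady effect of the six-hour incubation in the dark is absorbed when each slice is normalised to its own baseline.

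I therefore predict that both groups will stay near 100% of baseline during and after illumination, with perhaps a small shared drift and no systematic separation. A flat trace would look the same if degradation had failed, so I'd confirm CaMKIIα loss in the illuminated region before interpreting it.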